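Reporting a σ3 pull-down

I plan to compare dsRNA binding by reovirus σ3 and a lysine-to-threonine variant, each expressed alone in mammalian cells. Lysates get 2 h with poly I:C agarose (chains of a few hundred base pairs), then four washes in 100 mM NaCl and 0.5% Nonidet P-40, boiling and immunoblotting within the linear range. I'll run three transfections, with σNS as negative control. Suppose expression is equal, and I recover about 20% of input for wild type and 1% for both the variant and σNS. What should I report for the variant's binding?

Report that the variant shows no detectable poly I:C binding above background under these conditions. Give the recoveries as about 1% of input for both the variant and σNS, against 20% for wild type, and show the values from all three transfections. The raw recovery is roughly twentyfold lower, but that is not a fold change in affinity, because the variant is already at the assay's floor.

Could longer, natural dsRNA reveal binding that this mimic misses? Length would matter if the chains were too short to accommodate σ3, but a few hundred base pairs is many times its footprint and leaves room for several dimers to bind side by side. The strong wild-type recovery confirms that this substrate supports binding, and both proteins face the same RNA and the same mild washes.

Equal expression and blotting within the linear range rule out a simple difference in protein amount or detection. The lysine-to-threonine substitution therefore severely impairs dsRNA binding, and you can describe the variant as binding-defective.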